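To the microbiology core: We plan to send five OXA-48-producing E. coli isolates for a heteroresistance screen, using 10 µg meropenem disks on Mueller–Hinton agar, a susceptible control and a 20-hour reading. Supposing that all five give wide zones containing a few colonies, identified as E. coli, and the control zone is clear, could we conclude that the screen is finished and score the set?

Yes. A single reading, timed for vigorous growth, would ordinarily make me hesitate, because whatever develops slowly gets recorded as missing. In mice, an early screen can similarly discard a tumor vaccine antigen whose T cell response takes weeks to build. With OXA-48-like producers, a meropenem zone that is empty at 20 hours can contain colonies at 40, so an empty overnight zone is undetermined.

That error needs an apparent negative, however, and your outcome would contain none. Colonies of the same species count as soon as they appear, and waiting could not make a sixth positive out of five isolates.

We would finish at 20 hours as requested and report all five as screen-positive, giving the zone diameters, colony counts and incubation time.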